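A plant breeder would ordinarily expect a thriving lettuce with yellow pollen to set plenty of seed. Plants making large amounts of the red reporter pigment from RUBY can look just so and be nearly barren when selfed, possibly owing to the pigment's metabolic cost. Visible progress vouches only for the steps already completed.

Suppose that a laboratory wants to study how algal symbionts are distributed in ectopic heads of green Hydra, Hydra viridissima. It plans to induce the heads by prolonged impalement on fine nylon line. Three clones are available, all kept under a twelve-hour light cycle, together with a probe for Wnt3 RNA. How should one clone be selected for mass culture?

The selection could rest on either a preliminary sign or the finished structure. Preliminary signs give generous estimates, because they are recorded before later requirements have had a chance to fail. A patch of Wnt3 staining is comparable to the yellow pollen, and the head to the seed. A clone chosen for its staining might be cultured for months and supply no material.

This is only a suspicion in green Hydra, but it happens in Hydra vulgaris. Impalement induces Wnt genes in Basel, 105 and AEP, and ectopic heads only in the first two.

Each clone should therefore be piloted beside Basel. Amputate head and foot, immediately insert the line across the mid-column, and leave it for twelve hours. Use impaled intact polyps as negative controls, score ectopic tentacles and complete heads from day four, and expand a clone only if it produces heads. If aboral heads are wanted, allow for probable suppression by the regenerating oral end, and pilot the sequence that Basel requires: twelve hours of lengthwise threading, followed by removal of the oral half.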